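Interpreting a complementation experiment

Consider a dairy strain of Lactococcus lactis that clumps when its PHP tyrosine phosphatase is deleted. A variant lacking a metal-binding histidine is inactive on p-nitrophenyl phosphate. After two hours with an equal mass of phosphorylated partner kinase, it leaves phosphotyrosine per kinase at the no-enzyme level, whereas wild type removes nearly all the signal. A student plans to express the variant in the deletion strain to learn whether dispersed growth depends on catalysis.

Complementation can mislead when a mutant has been judged inactive solely on small molecules or peptides. An enzyme missing a metal-binding histidine may fail on those substrates yet still act on its protein partner, so any rescue could be ordinary catalysis. Here, however, the variant had a long incubation with the partner itself and removed no detectable phosphate under conditions in which wild type worked. The student can use it as planned.

First, introduce empty vector, the wild-type gene, and the variant into the deletion strain, using the same backbone and promoter. Include the parent strain with empty vector as a reference.

Second, grow several independent transformants under identical conditions and measure clumping at the same growth stage, for example by following the fall in optical density near the top of a standing tube.

Third, confirm by immunoblot that the two phosphatases accumulate to similar levels, and compare their folding by circular dichroism or thermal unfolding. A scarce or misfolded protein could fail to rescue for reasons unrelated to catalysis.

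Fourth, blot the kinase from each strain for phosphotyrosine and for total kinase. Divide the first signal by the second and compare the ratios. The variant strain should resemble the empty-vector deletion, with more phosphorylation than the strain given wild type.

Finally, provided that wild type restores dispersed growth, read the result in the usual way. If the variant also restores it while the kinase stays hyperphosphorylated, a noncatalytic role is supported. If the variant is abundant and folded but the cells still clump, catalysis is probably required. There is no need to build a replacement mutant before starting.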